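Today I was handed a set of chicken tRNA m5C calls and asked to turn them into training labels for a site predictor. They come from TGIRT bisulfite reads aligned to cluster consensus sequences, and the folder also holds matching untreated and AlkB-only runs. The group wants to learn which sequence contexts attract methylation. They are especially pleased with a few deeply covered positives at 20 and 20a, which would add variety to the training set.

A read can show C where the RNA had a modified U. TGIRT often does this at D-loop acp3U, which AlkB cannot erase. If a consensus says C but some members have U, I could train a predictor of uridine modification by accident. Deep coverage would not protect me.

So I need the individual genes behind each positive. Wherever expressed members mix C and T, I'll separate reads by other positions, since the site itself may be miscalled. The AlkB-only run gives me f, the C-member share, and e, the frequency with which U members read as C. Mismatches that persist between the untreated and AlkB runs would fit acp3U, though I can't prove its identity without independent chemistry.

My first instinct was to divide by f, as though U members only diluted the signal. But they add about (1−f)·e, and division would magnify it. I'll keep a positive only when retention clearly beats that background or remains in independently assigned C-member reads. Unresolved sites stay out of both training classes, annotated as possible uridine miscalls.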